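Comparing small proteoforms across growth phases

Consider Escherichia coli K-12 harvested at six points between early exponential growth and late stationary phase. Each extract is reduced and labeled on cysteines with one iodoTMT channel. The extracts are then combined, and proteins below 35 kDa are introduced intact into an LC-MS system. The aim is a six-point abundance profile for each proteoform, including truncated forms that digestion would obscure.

The customary choice is a single stepped HCD scan at normalized energies of 30/40/50%. Its weakness is that whole proteins release reporters inefficiently under conditions that sequence them well. Roughly three quarters of cysteine-containing identifications may lack a full profile, and accurate ratios among the remainder give no warning of this.

The two tasks should therefore be separated. For each precursor, isolated in a 2 m/z window, record a 25% CID spectrum for sequence and an 80% HCD spectrum for reporters. Identifications fall by nearly a third, while complete profiles approximately double. The yield can be estimated as follows:

Quantified count = identifications × cysteine-containing fraction × reporter completeness.

For bacterial extracts, take 0.4 as the cysteine fraction and 0.6 as the completeness with paired scans. Thus 1,500 identifications would supply about 360 profiles. Only proteoforms having both cysteine and all six reporters should be retained.

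Few fragmentation schemes have been evaluated, so these values are provisional. Measure both fractions in a preliminary run and substitute them.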